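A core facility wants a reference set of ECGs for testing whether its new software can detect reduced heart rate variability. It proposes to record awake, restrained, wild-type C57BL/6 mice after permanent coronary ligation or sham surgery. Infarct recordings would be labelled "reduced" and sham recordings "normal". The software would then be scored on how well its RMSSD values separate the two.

RMSSD is the square root of the mean squared difference between successive RR intervals. Let its sham mean be B, and let infarction remove a fraction f. With a between-mouse standard deviation s, the groups are separated by

d = fB/s.

If f is near zero, even perfect software fails the test, however large B is. The reference animals must therefore be chosen for f.

In restrained MerCreMer mice, where the strain effect is known, variability hardly shifts on C57BL/6 but falls about 60–80% below unoperated controls in C57BL/6 × 129/Sv hybrids. Results are not uniform between laboratories, so measure f in the facility's own wild-type mice. Take ten-minute, day 7 ECGs from enough shams and mice with verified infarcts, and check the beats by hand, independently of the new software.

If f is clearly above zero, build the set from C57BL/6. Otherwise, try infarcted and sham F1 hybrids, allowing two to 2.5 ligations per survivor because about half die. Adopt them if the hand-checked values clearly fall and survival is acceptable.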